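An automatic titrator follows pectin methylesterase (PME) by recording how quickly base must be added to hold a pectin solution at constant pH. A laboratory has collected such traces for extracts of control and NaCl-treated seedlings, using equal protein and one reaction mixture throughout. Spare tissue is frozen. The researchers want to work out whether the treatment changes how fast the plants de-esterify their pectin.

Each hydrolyzed ester yields one acid group, so base consumption tracks the reaction rate. At fixed substrate, pH and temperature, write this as v = E × k(s), where E is enzyme amount and k(s) is activity per unit enzyme in ionic conditions s.

In the plants, the treated-to-control ratio is approximately (E₁/E₀) × k(s₁)/k(s₀). In a shared reaction mixture, k cancels, assuming similar isoforms, and only E₁/E₀ survives. Salt appears to act through k, so the titrator can return a ratio near one despite real stimulation.

To recover the missing factor, hold E fixed and vary s. Extract with 500 mM KCl so that controls meet no added NaCl. Titrate equal aliquots with and without 100 mM NaCl in the vessel, subtract the matching boiled blanks, and calculate A = v(salt)/v(plain). Now E cancels, and A above one across at least three independent extracts indicates direct activation.

Because conditions in the wall are unknown, A need not apply there. Check the accumulated product by blotting equal amounts of wall sugar with antibody 2F4. Activation predicts more de-esterified pectin in treated seedlings.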